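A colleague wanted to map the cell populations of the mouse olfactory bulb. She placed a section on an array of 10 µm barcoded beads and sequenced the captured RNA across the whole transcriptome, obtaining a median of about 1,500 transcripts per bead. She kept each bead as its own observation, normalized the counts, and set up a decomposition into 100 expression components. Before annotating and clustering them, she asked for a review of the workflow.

Keeping the beads as they are is reasonable, and she should proceed.

Units the size of a cell cause trouble for independent component analysis (ICA) when they are cut from imaging data covering only a few hundred genes. Each then holds a scant sample of any cell type's markers, which is probably why components start to describe single genes. For those data, one pools into bins of around 40 µm and compares several widths.

Her beads, however, sample the whole transcriptome and typically hold well over a thousand molecules. Many genes from one cell type can vary together at that depth, so the shortage that motivates pooling is absent. Larger bins would blur the bulb's thin layers, including the mitral cell layer.

The ordinary procedure applies:

1. Remove off-tissue beads and nearly empty ones, including any with fewer than five transcripts.
2. Normalize with sctransform and run FastICA with the planned 100 components. A surplus is easier to repair than a shortfall, which leaves different signals joined.
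3. Orient each component so that its largest absolute weight is positive, and retain those whose kurtosis exceeds 3.
4. Standardize each component's gene loadings by subtracting their mean and dividing by their standard deviation. List the genes scoring at least 3 in absolute value.
5. Name each component from that list and its spatial map. As in any annotation, confirm that dispersed populations such as microglia and endothelial cells are supported by several markers that belong together.
6. Combine redundant components, and remove technical artifacts, those with no sensible interpretation and those found on only a few beads.
7. Cluster the beads on the remaining components.

A bead can collect RNA from adjacent cells, so she should use component weights to locate cell types and avoid reporting bead counts as cell counts. Her 10 µm resolution can stay.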